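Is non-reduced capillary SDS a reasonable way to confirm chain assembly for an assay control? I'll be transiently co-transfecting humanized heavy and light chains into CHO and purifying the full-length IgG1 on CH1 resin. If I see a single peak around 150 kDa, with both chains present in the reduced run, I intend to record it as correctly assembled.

Capillary SDS peaks arise as denatured proteins separate by size, with disulfide-linked chains staying together unless reduced. Certain humanized heavy chains do pair with themselves in transient CHO culture, and in co-expressed Fab that dimer hides at the product's own size of about 50 kDa. You are making full-length IgG, so a heavy-chain homodimer would run near 100 kDa, well apart from the complete antibody. Your usual assay would reveal it. With the single 150 kDa peak you describe, record the IgG as assembled and use it.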